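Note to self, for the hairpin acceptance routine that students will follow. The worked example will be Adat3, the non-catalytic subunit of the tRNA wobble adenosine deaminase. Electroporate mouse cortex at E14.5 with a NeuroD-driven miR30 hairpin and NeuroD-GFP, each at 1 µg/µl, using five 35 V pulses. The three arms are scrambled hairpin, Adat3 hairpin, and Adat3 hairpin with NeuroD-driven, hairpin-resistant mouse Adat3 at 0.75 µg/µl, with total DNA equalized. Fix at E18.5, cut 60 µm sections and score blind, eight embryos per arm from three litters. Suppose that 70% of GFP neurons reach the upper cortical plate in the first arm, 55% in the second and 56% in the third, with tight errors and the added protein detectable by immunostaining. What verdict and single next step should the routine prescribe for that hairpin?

The usual reading is that a phenotype which resists rescue is off target, so let's see whether we have earned that. Noise is an unlikely explanation with blind scoring, three litters and tight errors. DNA load and electroporation are matched. The hairpin and rescue share a promoter, so they should come on together, and the staining shows that the resistant construct makes protein. We have a real deficit and no rescue.

But does the neuron get its enzyme back? Adat3 edits nothing alone and works only in a heterodimer with catalytic Adat2. We are supplying one subunit from many plasmid copies while its partner still comes from the endogenous gene. Ideally, the new Adat3 simply pairs with the available Adat2 and restores activity. However, unpaired Adat3 could aggregate or, since it helps to bind tRNA, hold substrate away from complete enzyme. Adat2 could also become limiting if it is unstable without a properly folded partner. We have not shown any of this, but staining cannot distinguish active complex from surplus subunit. Our 56% therefore fits either an off-target effect or an ineffective rescue.

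A second hairpin would tell us more about the gene, but would leave this hairpin's failed rescue unexplained. Lowering the Adat3 dose would address excess, but not a shortage of partner. Supplying both subunits addresses the two together.

So we record the hairpin as unresolved, neither accepted nor rejected, and our next step is to repeat the rescue with resistant Adat3 and NeuroD-driven Adat2 at matched plasmid doses. We include a hairpin plus Adat2 arm, to check that any recovery depends on restoring Adat3. A return towards 70% only with both subunits would justify acceptance. We can be confident in withholding the verdict, though much less sure that the paired rescue will work.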